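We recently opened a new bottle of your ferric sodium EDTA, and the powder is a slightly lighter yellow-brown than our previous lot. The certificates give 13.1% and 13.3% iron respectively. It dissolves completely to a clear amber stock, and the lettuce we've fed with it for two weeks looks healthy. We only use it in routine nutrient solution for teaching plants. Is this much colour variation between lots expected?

Yes, a slight difference in shade between lots is normal for ferric sodium EDTA, and you can keep using the new bottle. The powder ranges from yellow to yellow-brown, mainly because of differences in crystal size and drying, with finer powder looking paler. Both certificate values are close to the roughly 13.3% iron expected for the trihydrate, and your clear amber stock and healthy lettuce are just what good material should give.

The two lots differ by only about 1.5% in the iron they supply, so there is no need to change your recipe. For routine use:

- About 15 to 23 mg of powder per litre of final solution gives 2 to 3 mg of iron per litre, which suits lettuce.
- Store the stock in an amber or foil-wrapped bottle, because light breaks down the chelate, and keep the powder dry and tightly closed.
- Keep the nutrient solution at about pH 5.5 to 6.5, where EDTA holds iron well.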